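A mismatch repair assay is supposed to count corrected DNA molecules, by whether a restriction enzyme can cut them. Unfortunately, that enzyme and the repair nuclease can each nick one strand of an uncorrected molecule, producing the very same fragments. Leave out the polymerase alone, and you see this background.

A sizing column is supposed to count a protein's subunits. But a compact six-part assembly can come out where you expected a four-part one, and you need a shape-independent mass measurement to know. Both methods give one answer for two different things.

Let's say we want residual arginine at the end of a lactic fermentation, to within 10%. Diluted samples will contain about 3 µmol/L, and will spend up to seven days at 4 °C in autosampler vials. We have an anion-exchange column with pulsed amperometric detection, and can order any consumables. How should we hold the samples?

Our identification also hangs on one coordinate, a retention time so short that other substances easily share it. As with the DNA fragments, any second source will add to our total, making the bacteria seem to leave more arginine than they do.

The vial can be that source. People fear adsorption on glass, but unwashed glass adds about 0.6 µmol/L of apparent arginine straight away, and about 2.5 after a week in the cold. That could nearly double our reading.

Here, unlike in the repair assay, we can simply remove the source. Order polypropylene vials for samples, standards and blanks. Then run our equivalent of the polymerase-free tube, which is water in those vials, injected fresh and after seven days. Expect at most a slight, steady dip, and require any blank signal to be smaller than 0.3 µmol/L.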